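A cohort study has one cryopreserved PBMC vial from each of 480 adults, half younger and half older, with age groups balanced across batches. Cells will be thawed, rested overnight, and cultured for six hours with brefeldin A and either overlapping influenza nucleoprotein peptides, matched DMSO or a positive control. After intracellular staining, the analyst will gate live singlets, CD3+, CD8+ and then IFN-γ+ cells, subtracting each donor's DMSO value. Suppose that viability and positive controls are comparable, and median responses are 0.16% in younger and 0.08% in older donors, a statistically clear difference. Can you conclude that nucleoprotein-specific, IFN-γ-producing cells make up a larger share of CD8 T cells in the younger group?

Let's start with how many cells these percentages represent. If a well yields around 50,000 CD8 events, we are comparing about 80 responding cells with 40. Counting error is then roughly 10 to 20% per donor, allowing for a typical DMSO background of a few hundredths of a percent or less. Older donors may yield fewer CD8 events, but that mainly adds scatter, and with 240 people per group it cannot plausibly create a twofold gap in medians. Having only one vial each is tolerable for the same reason.

Next we need to ask whether handling could hide half the responders in one group. Age is balanced across batches, so run differences fall on both sides. Comparable viability and positive controls argue against older cells broadly failing after the thaw, and each donor's DMSO subtraction accounts for spontaneous IFN-γ. Overlapping peptides need little processing and cover the protein without restricting us to one HLA type. Stimulated cells do dim their CD3 and CD8, but ordinary gates accommodate this, and we would need a large, age-selective loss that nothing here suggests.

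What about the denominator? With age, naive CD8 cells decline, and CMV-driven clones can expand enough to dilute other specificities substantially. Exposure histories differ too. These effects could be large, but they would be explanations for a different share, and the share is exactly what we are claiming. They would become problems if we claimed fewer responders per millilitre of blood, or an effect of ageing itself. Likewise, specific cells that make no IFN-γ fall outside our statement.

We can therefore draw the conclusion as worded, with little risk that it is an artefact. Nucleoprotein-specific, IFN-γ-producing cells make up a larger share of CD8 T cells in the younger group, about twice as large at the median.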